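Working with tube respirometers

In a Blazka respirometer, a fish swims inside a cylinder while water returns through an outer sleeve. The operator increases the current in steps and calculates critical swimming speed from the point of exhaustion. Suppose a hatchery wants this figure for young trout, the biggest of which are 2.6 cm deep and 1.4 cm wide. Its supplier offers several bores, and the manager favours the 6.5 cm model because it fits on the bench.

Choose the bore from D = √(depth × width / b), where b is the fraction of the opening that the body fills. For accurate speeds, set b near 0.02, giving 14 cm. Failing that, stay under 0.05, giving 9 cm. The bench model is almost 9% filled. Such confinement can restrict the stroke and cost roughly a quarter of the speed, despite tail clearance and compliance with the customary 10% rule. Solid-blocking correction restores little of this. These targets rest on juvenile carp, and 5% is unproven, so compare matched trout in a roomy tube before trusting a narrower one.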